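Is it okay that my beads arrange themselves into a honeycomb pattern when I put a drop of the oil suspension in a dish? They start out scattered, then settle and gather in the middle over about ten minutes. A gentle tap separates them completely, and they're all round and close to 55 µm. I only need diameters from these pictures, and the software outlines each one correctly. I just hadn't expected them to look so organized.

Yes, that's perfectly normal. Spheres of nearly equal size naturally pack into a honeycomb as they settle and drift together, usually towards a slight low point in the dish. The order is a good sign of a narrow size distribution, and since a tap separates them, they aren't sticking or fusing.

With the software outlining each bead correctly, you can use the pictures as they are and carry on measuring.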